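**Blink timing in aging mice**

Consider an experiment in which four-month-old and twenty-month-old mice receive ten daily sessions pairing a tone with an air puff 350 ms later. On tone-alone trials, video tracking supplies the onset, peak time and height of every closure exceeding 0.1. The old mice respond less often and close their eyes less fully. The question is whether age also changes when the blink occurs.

Compare the ages at equal response size. Minor, randomly timed eyelid movements also exceed 0.1, and they contribute disproportionately in animals that learn little, so simple averages can make old mice appear mistimed. Graph amplitude against latency, looking for a low, scattered band and confirming that the ages overlap in amplitude. Then fit onset and peak separately as `latency ~ age + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`, entering each trial's uncentered amplitude. An age effect that disappears may reflect poor learning. Report the unadjusted effect alongside, because age could truly alter both size and timing.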